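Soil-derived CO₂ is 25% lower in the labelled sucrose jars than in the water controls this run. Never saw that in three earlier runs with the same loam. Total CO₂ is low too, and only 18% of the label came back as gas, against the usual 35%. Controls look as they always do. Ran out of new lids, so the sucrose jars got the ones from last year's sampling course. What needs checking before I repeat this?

Check the old lids for leaks first. Escaping gas would lower both soil-derived CO₂ and label recovery, while leaving the controls with new lids normal. In order of likelihood, I'd check these:

1. The seals or septa may be cracked, heavily punctured or a poor fit. Put old and new lids on empty jars, inject CO₂ to about 1%, and measure immediately and after your usual closure time, sampling as you normally do. Replace any that lose appreciably more than the new ones. Submerging a slightly pressurised jar finds large leaks in minutes.
2. The lids may carry residue from the course, such as alkali that absorbs CO₂ or a disinfectant that inhibits respiration. Ask what they were used for and touch damp pH paper to the inside. Replacing them is safer than washing.
3. If the lids pass, check the sucrose solution and volume added. Make fresh stock, verify the concentration and enrichment in your calculation, and match the water addition to the controls.

For the repeat, use tested lids with fresh septa, randomised across treatments. Adding three sucrose jars with the old lids will show whether they were responsible. If recovery returns to about 35% with good lids, carry on as before.

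Don't report this run as negative priming or rescale it to 35% recovery, because lid and treatment are completely confounded and leaks vary between jars.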